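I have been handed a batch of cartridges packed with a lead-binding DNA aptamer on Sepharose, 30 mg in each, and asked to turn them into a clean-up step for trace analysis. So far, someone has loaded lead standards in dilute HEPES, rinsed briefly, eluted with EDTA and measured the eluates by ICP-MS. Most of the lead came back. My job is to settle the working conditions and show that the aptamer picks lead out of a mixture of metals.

First I will replace the HEPES with 5 mM MgCl₂ alone at pH 6.0, for conditioning, loading and washing. In dilute buffer, the backbone and support tend to hold divalent metals whatever the sequence, so the recovery I inherited says little about recognition. Magnesium probably fills those sites, though that explanation is unproven.

Working at 4 °C, I will condition with 5 mL, load 1 mL containing 30 ng each of lead, cadmium and cobalt, and wash with a full 5 mL. I must check the pH after spiking, since nothing buffers the acidic standards. Elution will be at room temperature, using three 250 µL portions of 1 mM EDTA at pH 6.0, each held for seven minutes.

I also need a poly-T cartridge alongside, with every metal measured in flow-through, wash and eluate. I am looking for roughly 80% of the lead in the aptamer eluate, little cadmium or cobalt, and about 10% of the lead in the control eluate. If poly-T keeps much more, I will lengthen the wash or reconsider the medium.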